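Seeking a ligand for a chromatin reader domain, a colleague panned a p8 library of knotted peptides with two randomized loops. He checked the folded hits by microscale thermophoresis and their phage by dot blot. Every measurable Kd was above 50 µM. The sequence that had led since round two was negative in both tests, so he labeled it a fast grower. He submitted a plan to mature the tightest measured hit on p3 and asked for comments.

Restore the leading sequence as a provisional parent alongside your measured hit, and keep both on p8 for now. Multivalent panning can accumulate binders below both tests' detection limits, and the weaker starter may finish ahead. How often this succeeds is unknown, so check it: compete its phage with a confirmed peptide, then select single-position NNK mutants, including a target-free control. If the preferences depend on target, hold the original loops constant and fully randomize each previously unvaried loop separately. Transfer to p3 after improvement, since losing avidity now could eliminate useful clones.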